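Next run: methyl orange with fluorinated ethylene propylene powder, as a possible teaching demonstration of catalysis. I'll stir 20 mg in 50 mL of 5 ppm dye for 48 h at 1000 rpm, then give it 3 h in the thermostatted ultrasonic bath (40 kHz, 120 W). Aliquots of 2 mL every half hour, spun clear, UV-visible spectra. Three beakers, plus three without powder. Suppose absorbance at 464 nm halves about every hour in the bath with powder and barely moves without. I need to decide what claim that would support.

Let's start with where the colour could go. We have 0.25 mg of dye, about 0.76 µmol, and three halvings remove nearly 90% of it. Could it simply stick to the powder? At roughly one square nanometre per molecule, we would need about 0.4 m² of surface, or 20 m² per gram, fully covered. Ordinary micron-sized FEP offers roughly a square metre per gram or less, and has little affinity for this anionic dye. It has also had 48 hours to equilibrate before sonication. Better dispersion might expose some more surface, but hardly enough.

Could ultrasound do the work alone? Cavitation does generate radicals, but our powder-free beakers measure that contribution, and they barely change. The thermostat limits heating, and spinning removes scattering particles.

Could we be seeing an indicator shift? Acidifying methyl orange would turn it red and move the peak towards 505 nm, which our spectra would make obvious. Nothing here should supply enough acid to mimic this much fading.

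So we can claim that FEP powder greatly accelerates the ultrasound-driven decolourisation of methyl orange, with an apparent first-order rate constant of about 0.7 per hour, most reasonably through chemical breakdown of the chromophore. That makes a sound teaching demonstration, and showing that recovered powder works again would support calling it a catalyst. The result doesn't establish complete mineralisation, or whether the powder acts through contact electrification or by promoting cavitation.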